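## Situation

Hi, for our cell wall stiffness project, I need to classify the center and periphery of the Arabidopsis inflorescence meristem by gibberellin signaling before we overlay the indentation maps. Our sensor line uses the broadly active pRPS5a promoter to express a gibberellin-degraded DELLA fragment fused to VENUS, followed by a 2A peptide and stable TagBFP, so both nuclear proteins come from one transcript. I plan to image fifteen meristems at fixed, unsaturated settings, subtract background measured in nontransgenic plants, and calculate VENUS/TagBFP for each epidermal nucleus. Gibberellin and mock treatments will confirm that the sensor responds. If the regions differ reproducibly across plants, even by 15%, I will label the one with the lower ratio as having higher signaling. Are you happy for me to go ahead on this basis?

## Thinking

Your design deals well with differences in how much sensor each region makes. Both proteins come from one transcript, so promoter strength and translation should largely cancel, as should nuclear size. Blue and yellow light attenuate differently with depth, but staying in the epidermis limits that, and your background subtraction and unsaturated settings cover the other obvious imaging problems.

What the shared transcript doesn't equalize is removal. The VENUS fusion is actively degraded, whereas stable TagBFP is lost largely through dilution as cells grow and divide. I know from meristem biology that peripheral cells generally divide faster than central cells, often around twice as fast, so this differs along the very axis you are comparing.

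At steady state, VENUS is proportional to production divided by the sum of degradation and dilution rates, while TagBFP is proportional to production divided by dilution alone. Their ratio is therefore dilution divided by that sum. If degradation is fast, doubling growth nearly doubles the ratio with no change in gibberellin signaling. Even if degradation only equals the central dilution rate, the ratio rises from a half to two thirds, or by 33%. The slow center would accumulate TagBFP and be labeled as having higher signaling.

Some TagBFP turnover would soften this, so I can't give its true size, but it could easily exceed 15%. Fifteen meristems would reproduce the bias faithfully, and gibberellin treatment would show responsiveness without explaining the baseline pattern. Because growth is also tied to wall mechanics, you would risk a convincing correlation with stiffness that owes nothing to the hormone.

I wouldn't assign the labels on this ratio alone. Image a matched line with a gibberellin-insensitive DELLA fragment in the same construct, ideally retaining its basal turnover. That shows the regional pattern without hormone-driven degradation, although it won't reproduce the growth effect exactly, so add a measurement of how quickly each region grows to correct for dilution. Call a region higher in signaling only if its inferred degradation rate remains higher, and until then describe the maps as sensor ratios.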